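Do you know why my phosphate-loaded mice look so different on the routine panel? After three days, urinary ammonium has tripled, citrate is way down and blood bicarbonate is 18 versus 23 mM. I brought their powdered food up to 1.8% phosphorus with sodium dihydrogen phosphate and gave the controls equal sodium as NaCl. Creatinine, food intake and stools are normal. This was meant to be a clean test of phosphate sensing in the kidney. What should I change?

You have given them an acid load along with the phosphate. At blood pH, phosphate is about 80% dibasic, so each mole of the dihydrogen salt releases roughly 0.8 mole of protons. High ammonium, low citrate and a bicarbonate of 18 mM are the expected picture of mild metabolic acidosis, and NaCl matches only the sodium. This matters because acidosis itself causes phosphaturia and can alter FGF23 and PTH.

I would switch to disodium hydrogen phosphate and sodium dihydrogen phosphate at a 4:1 molar ratio. For each percentage point of added phosphorus, use about 36.7 g and 7.7 g of the respective anhydrous salts per kilogram of finished diet. Check the bottles, because hydrates need considerably more. That supplies about 580 mmol of sodium, so the controls now need 34 g of NaCl per kilogram. Keep calcium and dilution of the base diet equal, and expect both groups to drink more. Measure the pH of each finished diet, including the control, in identically prepared water slurries, and adjust until they agree.

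If you prefer to keep your current salt, add 0.8 mole of sodium bicarbonate per mole of added phosphate and rematch the sodium. If the extra sodium is a problem, supply part of the neutral mixture as potassium salts and match with KCl. Dropping to 1.2% phosphorus also reduces the salt burden and usually still gives a clear response.

Equal food pH does not guarantee equal acid load, and how much acidity changes the response to phosphate is unsettled and may vary between setups. So pilot it for three days with four or five mice per group, comparing controls, the old diet and the neutral one. Measure blood gases, urine pH, ammonium and citrate, along with plasma and urinary phosphate, PTH and FGF23. You want bicarbonate and ammonium close to control values while phosphaturia persists. Sample at the same time of day with the same anaesthesia, and freeze urine promptly, since bacteria generate ammonia. If some acidosis remains, increase the dibasic share.

Keep the tissue you already have, but treat it as phosphate plus acid. An ammonium chloride group titrated to a similar bicarbonate would show which of those changes acid alone can produce.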